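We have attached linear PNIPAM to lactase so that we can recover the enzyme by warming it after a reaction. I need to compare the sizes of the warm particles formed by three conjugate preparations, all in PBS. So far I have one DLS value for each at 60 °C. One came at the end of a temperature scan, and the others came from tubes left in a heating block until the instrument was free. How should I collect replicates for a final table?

The hot size of a protein–PNIPAM conjugate depends on its heating history. Faster passage through the transition gives smaller particles, while in PBS aggregation can enlarge them for hours afterwards, potentially manyfold. Your three values may therefore reflect handling as much as chemistry, so start afresh.

1. Match the concentrations and record five readings at 25 °C.
2. Heat each aliquot directly to 60 °C at one common rate, at least 10 °C/min, checking what the liquid actually achieves.
3. After 30 seconds, collect five readings ten seconds apart. Do not wait for a rising size to level off.
4. Repeat in water to help identify growth caused by salt.
5. Check recovery at 25 °C over three to five cycles. If it fails, use fresh aliquots, since precipitates may need prolonged cold storage to dissolve.

Tabulate diameters with heating rate, weighting, medium and time since heating. To choose a recovery temperature, run separate 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. Include unconjugated lactase, because heat can aggregate the protein itself.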